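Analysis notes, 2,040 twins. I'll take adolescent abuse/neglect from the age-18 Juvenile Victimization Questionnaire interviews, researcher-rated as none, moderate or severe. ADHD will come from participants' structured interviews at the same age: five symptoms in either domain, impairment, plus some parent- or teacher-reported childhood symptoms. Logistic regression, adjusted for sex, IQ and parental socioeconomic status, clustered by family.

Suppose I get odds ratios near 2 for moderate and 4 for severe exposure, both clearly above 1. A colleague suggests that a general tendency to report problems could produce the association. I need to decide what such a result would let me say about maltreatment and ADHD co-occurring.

Both measures depend on the same person's account at the same age, so their errors could be correlated. Someone who readily discloses problems might endorse more victimization and more symptoms, pushing the odds ratios upward. Adjusting for sex, IQ and socioeconomic status would not remove that, and the gradient alone would not exclude it.

How strong would this tendency have to be? Treating the odds ratio as roughly a risk ratio, a background factor explaining all of a fourfold association would need about a sevenfold relationship with both severe maltreatment and ADHD, or an even stronger one with either to compensate for a weaker one with the other. That is a lot to ask of response style with these measures. Maltreatment severity is rated by researchers from accounts of specific events, so a severe rating takes more than a gloomy outlook or a habit of saying yes. ADHD requires a symptom threshold and impairment, plus childhood symptoms reported by parents or teachers, which the participant's interview style cannot supply. These features leave room for some inflation, especially in the weaker association, but make it unlikely that reporting creates the whole pattern.

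I would therefore read the result as good evidence that adolescent maltreatment and ADHD at 18 co-occur. Compared with unexposed participants, those with moderate exposure would have about twice the odds of ADHD, and those with severe exposure about four times, after adjustment for sex, IQ and parental socioeconomic status. I will give the family-clustered confidence intervals and state who reported each measure.

The claim is one of association. Maltreatment could worsen symptoms, ADHD could raise the risk of being maltreated, or family factors could contribute to both, and clustering only corrects the standard errors. Co-occurrence holds under any of those explanations, so I can go ahead with the analysis as planned.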